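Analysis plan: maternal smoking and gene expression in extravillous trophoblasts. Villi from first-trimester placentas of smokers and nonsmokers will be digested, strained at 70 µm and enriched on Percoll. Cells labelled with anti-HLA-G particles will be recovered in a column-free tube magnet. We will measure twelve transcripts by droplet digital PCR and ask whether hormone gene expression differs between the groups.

Each bound fraction will be inspected and separated by size before lysis. Multinucleated syncytiotrophoblast fragments can survive straining and Percoll, stain weakly for HLA-G and follow the beads, so uneven carryover of their hormone transcripts could mimic a smoking effect. We will examine a Hoechst-stained aliquot for large bodies containing several nuclei, then micropipette these out of the main suspension under a microscope, retaining the smaller mononucleated cells. Because carryover with this magnet is uncertain, we will count several hundred objects per donor, both before and after removal.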